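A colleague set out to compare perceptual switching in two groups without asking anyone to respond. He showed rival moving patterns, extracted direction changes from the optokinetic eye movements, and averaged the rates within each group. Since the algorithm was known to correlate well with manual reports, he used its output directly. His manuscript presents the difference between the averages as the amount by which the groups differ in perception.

The manuscript treats agreement in ranking as agreement in scale. An algorithm can correlate near 0.9 with reports yet pull both slow and fast observers toward the middle. A steady trickle of spurious events, combined with missing a fixed share of true switches, would have that effect. It need not involve brief percepts especially, so lighter smoothing is no assured cure.

This behavior has not been widely tested, and he should look for it in his own system. He needs reported rivalry and physically reversing replay from slow and fast members of each group. Regressing algorithm rates on reference rates gives the detected fraction h as the slope and the spurious rate f as the intercept. Replay and event matching help exclude flattening caused by unreliable reports.

If coefficients, blinking and tracking loss are comparable, he should divide his difference by h. If not, the bias could run either way, and each group needs its own correction, (rate − f)/h. Both versions belong in the paper, with observers bootstrapped throughout.

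Without calibration, he should write that, given similar data quality, the true difference is probably larger by an unknown amount.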